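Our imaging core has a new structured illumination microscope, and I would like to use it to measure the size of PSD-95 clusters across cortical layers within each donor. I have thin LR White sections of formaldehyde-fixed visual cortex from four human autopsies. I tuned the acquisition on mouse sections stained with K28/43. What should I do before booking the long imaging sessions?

Retest the antibody on those donors, because better optics cannot rescue absent labeling. In resin, K28/43 stains mouse and surgical cortex well but almost entirely misses autopsy synapses, so you would be sizing background specks. Titrate the related clones K28/77, K28/74 and K28/37 on consecutive 70 nm sections from each brain, with synapsin and an independent PSD-95 antibody. Keep the clone that best combines many confirmed synapses with few stray puncta, and use it everywhere. These alternatives rest on sparse, qualitative evidence, so let your own sections decide, and retest whenever processing changes.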